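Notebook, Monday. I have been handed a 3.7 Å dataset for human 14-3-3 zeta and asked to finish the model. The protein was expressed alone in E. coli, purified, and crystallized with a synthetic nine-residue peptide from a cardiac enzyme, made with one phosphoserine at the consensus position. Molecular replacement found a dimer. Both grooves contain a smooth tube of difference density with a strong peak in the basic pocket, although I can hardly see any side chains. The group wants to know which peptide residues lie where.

With a map this vague, could the phosphate belong to another residue? That worry arises when a peptide is fused to 14-3-3 and co-expressed with protein kinase A. A linker serine with arginines just downstream can apparently be phosphorylated and bind backwards, so I would then count residues from the folded domain and test both directions.

Our peptide, however, is synthetic and carries one defined phosphate. No linker exists to compete. I will place its phosphoserine in the pocket, follow a known complex for direction, refine, and keep only the residues that the omit density supports.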